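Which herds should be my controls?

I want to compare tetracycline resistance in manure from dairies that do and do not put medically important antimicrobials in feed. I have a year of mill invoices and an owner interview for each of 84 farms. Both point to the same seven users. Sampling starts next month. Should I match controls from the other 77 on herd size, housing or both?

Before matching, establish that those 77 are unexposed. Premixes bought from veterinarians never reach mill invoices, and owners may leave them out of interviews. Your sources could agree while missing half the users, placing exposed herds among your controls and blurring any difference.

Get prescriptions and sales records from every practice serving each farm. Trace each prescription to a mill delivery, a clinic sale or no purchase. Remove from the control pool any farm with a purchase or reported use of these drugs, then match. Until then, seven is a minimum.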